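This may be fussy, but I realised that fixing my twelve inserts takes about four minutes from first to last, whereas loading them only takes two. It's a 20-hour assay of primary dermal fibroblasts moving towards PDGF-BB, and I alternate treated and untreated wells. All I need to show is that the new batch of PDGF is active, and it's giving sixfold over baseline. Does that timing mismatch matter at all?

No, it doesn't matter. If you load and fix in the same order, incubation times differ by two minutes at most, which is under 0.2% of a 20-hour assay, and alternating the wells spreads that across both groups. A sixfold response shows the new PDGF-BB is active, so go ahead and use it.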